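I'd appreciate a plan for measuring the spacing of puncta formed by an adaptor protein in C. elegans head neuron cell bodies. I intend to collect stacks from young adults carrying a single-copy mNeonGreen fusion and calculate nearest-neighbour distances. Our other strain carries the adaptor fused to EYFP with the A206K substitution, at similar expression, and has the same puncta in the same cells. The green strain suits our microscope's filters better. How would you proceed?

Go ahead with the green strain. The time to hold back is when mNeonGreen provides the only evidence for puncta in worm neurons. That tag forms foci by itself in some cell bodies, prominently when overexpressed and more faintly at single copy. Such puncta call for a comparison with the free tag, and remain possible artefacts until seen with monomeric EYFP or by staining the untagged protein.

Your second strain already meets that requirement. EYFP with A206K is the monomeric form, which stays diffuse on its own. Since it shows the same puncta at similar expression, they don't depend on mNeonGreen.

Collect stacks from age-matched animals with fixed settings, avoiding saturation. Outline each cell body, find the centre of each punctum, and calculate the three-dimensional distance to its nearest neighbour in that cell. Summarise the distances by animal, since cells from one worm aren't independent. Include an image of the yellow strain to support the localisation, and make your measurements with the mNeonGreen fusion as planned.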